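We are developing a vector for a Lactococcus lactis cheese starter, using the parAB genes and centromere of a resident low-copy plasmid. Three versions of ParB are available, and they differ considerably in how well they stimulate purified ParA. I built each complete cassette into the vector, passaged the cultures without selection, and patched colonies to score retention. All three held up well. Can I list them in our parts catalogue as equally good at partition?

The standard retention test uses the intact cassette, and its weakness is that genes expressed next to their centromere can keep a plasmid stable despite badly weakened proteins. A constitutive promoter is no dependable cure. This behaviour is known from only a few mini-F alleles, so check for it in Lactococcus by separating the components.

Leave the centromere on your vector, removing parAB and any killing system. Express each complete parAB operon from a second, compatible low-copy lactococcal plasmid. Adjust expression until the wild-type version gives full stability, even if that takes more protein than normal, and use an empty supply plasmid to define maximum loss.

Passage with selection for the supply plasmid alone. From the starting and final fractions carrying the centromere vector, calculate L = 1 − (Fₙ/F₀)^(1/n) over n generations, then divide by the wild-type value. Attribute differences to ParA stimulation only if abundance, copy number, DNA binding, ParA binding and self-association are comparable.

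Catalogue both measurements. The split system gives a sensitized ranking, while your intact cassettes describe retention of the vector as built.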